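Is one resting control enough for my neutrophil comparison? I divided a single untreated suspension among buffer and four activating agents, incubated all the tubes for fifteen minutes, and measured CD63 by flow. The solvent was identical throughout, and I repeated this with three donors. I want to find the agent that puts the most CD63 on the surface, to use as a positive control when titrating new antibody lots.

The standard analysis compares CD63 against one shared control, which can mislead when you rank blockers of granule release. Blockers may shift resting CD63 or stop cargo secretion while leaving considerable staining, so they need individual baselines and a cargo assay.

Your tubes, however, all began as the same untreated cells, and surface CD63 is itself what you want. One resting control per donor is right. Gate on live neutrophils, subtract the buffer tube's median fluorescence from each agent's, average across donors, and choose the largest increase.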